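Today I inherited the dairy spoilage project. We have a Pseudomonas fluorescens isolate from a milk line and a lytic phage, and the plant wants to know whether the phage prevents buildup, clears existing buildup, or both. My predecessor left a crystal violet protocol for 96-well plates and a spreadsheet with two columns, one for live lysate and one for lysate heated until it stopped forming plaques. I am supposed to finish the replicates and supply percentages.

Before I repeat anything, I need to decide what those percentages are relative to. The plant cares about phage versus no treatment, and neither column represents no treatment. Heated lysate can increase biofilm in its own right. If it does so here, using it as my denominator could make a useless phage look protective or disguise one that encourages attachment. The essential addition is a set of wells given plain medium.

1. I will seed 200 µL per well at an OD600 of 0.15 and include cell-free blanks.
2. For each addition time, wells will get 10 µL of live stock containing about 10^6 PFU (P), identically diluted heated stock (H), or medium (U).
3. For prevention, I will dose separate wells at 0, 3, and 6 hours and stain at 24 hours. For clearance, I will dose 24-hour biofilms and stain at intervals over the next day. I will read OD600 before staining.
4. From blank-corrected means within each independent experiment, I will report both 100 × (P − U) / U and 100 × (H − U) / U.
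5. I will inspect H/U, the factor by which the old layout would divide my fold change.

That last check matters because the evidence is narrow. The effect is known from Shewanella, reports from other labs are mixed, and I cannot predict its size or direction in Pseudomonas. Unless H/U is near one, the inherited spreadsheet tells me only whether heating changes what the lysate does. It does not cleanly isolate infection either.

If live phage increases staining, I will look at OD600 and use microscopy for dead cells and extracellular DNA before blaming failed infection. Should the plant ask whether particles or debris are responsible, I will add purified phage or phage-free lysate.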